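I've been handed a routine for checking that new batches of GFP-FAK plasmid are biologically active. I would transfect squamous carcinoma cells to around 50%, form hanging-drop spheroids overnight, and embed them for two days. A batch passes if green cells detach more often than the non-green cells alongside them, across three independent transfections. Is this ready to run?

The pass mark rests on cells that share their whole environment with the treated ones. When a baseline is itself being stimulated, a real response gets discounted. Psychologists meet this when their neutral nature video makes control volunteers feel somewhat disconnected from reality, shrinking the apparent effect of a procedure meant to do just that.

My non-green cells could be those volunteers, only worse. With FAK they make up most of the escapees, although the evidence is mainly descriptive, and some may simply have lost the plasmid. An active batch could appear to suppress detachment, and I'd throw it away.

It isn't ready, because the internal comparison can reverse the answer. Each run needs its own separate GFP-only spheroids, of equal size and transfection efficiency. I'll calculate detached over counted, then test minus control, for all cells, positives and negatives. Batches will pass on the overall increase, and I'll set the number of transfections from its variability in a pilot.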